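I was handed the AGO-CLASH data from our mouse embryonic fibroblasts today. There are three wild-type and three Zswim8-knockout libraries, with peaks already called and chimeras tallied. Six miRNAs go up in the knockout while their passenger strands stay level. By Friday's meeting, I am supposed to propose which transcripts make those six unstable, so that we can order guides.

Sorting by the tally would be quick, but what would it measure? It mixes expression, binding and ease of ligation, so a real trigger could sit far down. All I should take from a chimera is that the site was bound. What usually distinguishes a trigger is extensive 3′ pairing, which changes AGO's conformation.

I'll extend the peaks about 10 nucleotides upstream and predict duplexes for UTR and noncoding sites. I need a perfect seed match, no more than seven mismatches in a row after it, and at least six pairs in a row among the miRNA's last 13 nucleotides. Vertebrate phyloP must be positive for both paired stretches.

Then comes the ordering. I'll give RNAhybrid only the miRNA's 3′ region, so that a strong seed can't flatter a site, and put the most negative energies first.

This hasn't worked equally well in every lab, so I'll look at where known triggers land, remembering that the filters were modeled on them. I'll propose about three candidates per miRNA for CRISPR interference, and trust a hit only after deleting its endogenous site.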